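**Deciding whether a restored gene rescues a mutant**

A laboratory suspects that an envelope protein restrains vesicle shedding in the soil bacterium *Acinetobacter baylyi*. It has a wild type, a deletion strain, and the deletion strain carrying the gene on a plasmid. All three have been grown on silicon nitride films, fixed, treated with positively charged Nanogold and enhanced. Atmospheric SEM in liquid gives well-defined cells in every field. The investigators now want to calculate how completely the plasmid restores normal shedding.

A vesicle is visible in these images only if it carries enough heavy metal. Surface gold outlines cells well but leaves vesicles indistinct, probably because they are too small to collect much. All three strains can therefore look alike even when they differ greatly. Before calculating rescue, load the membranes themselves with metal using a modified NCMIR stain.

Allow two days and use a fume hood. Work at room temperature except where stated, and wash in distilled water after labeling, enhancement and each stain, starting with three changes of three minutes.

1. Fix with 1% paraformaldehyde and 3.5% glutaraldehyde in 0.1 M phosphate, pH 7.4, for 30 minutes, and rinse.
2. Incubate in 6 µM cationic 1.4 nm Nanogold for 20 minutes, then enhance for 10.
3. Rinse in 0.15 M cacodylate with 2 mM calcium chloride, pH 7.4.
4. Stain the lipid for 20 minutes with 2% osmium tetroxide and 1.5% potassium ferricyanide in the same buffer.
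5. Add filtered 1% thiocarbohydrazide for 20 minutes to anchor further osmium.
6. Supply that osmium as 2% aqueous tetroxide for 30 minutes.
7. Deepen the contrast with 2% aqueous uranyl acetate overnight at 4 °C, then 0.4% lead citrate for 2 minutes.
8. View under about 10 mg/mL glucose at 30 kV and up to about 20,000×.

The fraction of vesicles still missed is unknown, and support comes from a single species. Check detection using purified vesicles with and without counterstain, identify precipitates on a medium-only dish, and verify budding by negative-stain TEM.

Express counts per cell and per 100 µm². Provided that mutant and wild type clearly differ, fractional rescue equals (mutant − complemented) / (mutant − wild type), using vesicles per cell. This describes material within roughly 2–3 µm of the film. Rescue of total release must be assessed in the supernatant.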